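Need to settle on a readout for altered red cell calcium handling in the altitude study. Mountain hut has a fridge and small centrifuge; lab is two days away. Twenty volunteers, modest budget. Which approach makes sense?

I would ship whole blood in citrate-phosphate-dextrose-adenine (CPDA) at 4°C, never frozen, for Fluo-4 imaging after equilibration in buffer with calcium and glucose. Cold and fuel can preserve resting calcium for about three days. This varies between labs, so first compare fresh and mock-shipped blood. Run identically handled lowland baselines on each volunteer.

If that fails, or you expect rapidly reversible changes, measure potassium loss through the calcium-activated Gardos channel at the hut.

- Incubate fresh, washed cells at 5% hematocrit in calcium-containing saline with vehicle, Yoda1 (about 5 µM) or A23187 (1 µM) for 15 minutes at a fixed temperature. Pilot the doses.
- Spin, then refrigerate the supernatants for flame photometry at home. Include a lysate for total potassium and check hemolysis.

This is indirect, although A23187 helps separate altered calcium entry from altered channel capacity. For resting calcium on site, borrow a portable cytometer, power permitting.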